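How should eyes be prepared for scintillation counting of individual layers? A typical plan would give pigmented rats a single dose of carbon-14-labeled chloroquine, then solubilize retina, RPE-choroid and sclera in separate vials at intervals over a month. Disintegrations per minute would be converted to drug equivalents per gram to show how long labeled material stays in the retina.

Problem: Simply peeling the layers apart risks falsely high retinal counts. Chloroquine accumulates in melanin, and the counter registers label in stray RPE-choroid along with label in retina. If that tissue has 100 times the activity per gram, a 1% admixture doubles the count. Quench correction cannot remove this error.

Remedy: Place each globe in 2 mL of 10% neutral buffered formalin at room temperature for 90 minutes. Cut away the anterior tissues, remove the vitreous and lift the retina, which will be nearly free of pigment. Remove visible specks and discard heavily marked portions. Separate RPE-choroid from sclera, expecting residual pigment to raise scleral counts.

Side effect: Fixation can reduce measured concentrations, possibly by leaching or swelling. Recovery from retina alone is unknown, so its values are approximate.

Calibration: For each compound and strain, process opposite eyes of about three dosed rats fixed and fresh. Weigh and count the unsplit posterior segments, and count the formalin too. If the pairs agree and the bath holds little label, report that no overall bias was detected. Otherwise, state the size of the shift beside the fixed retinal time course.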